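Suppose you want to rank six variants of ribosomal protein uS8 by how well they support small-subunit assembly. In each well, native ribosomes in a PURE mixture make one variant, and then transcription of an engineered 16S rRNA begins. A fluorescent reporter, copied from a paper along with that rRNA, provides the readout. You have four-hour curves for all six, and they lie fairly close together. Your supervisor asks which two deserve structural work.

Most people would rank the endpoints, which assumes that only new subunits made the light. Yet native ribosomes can translate a supposedly orthogonal Shine–Dalgarno sequence, or SD. Because subunits built from unmodified parts are weak, that contribution can make a dead variant look respectable.

Laboratories disagree about this leak, seeing anything from none to roughly a tenth of normal expression, so measure yours before ranking. Give native and engineered subunits, separately, your reporter and an ordinary one, alongside a blank lacking 16S. Divide native output on yours by native output on the ordinary one. That is leak, and you want it small. Divide engineered by native output on yours. That is discrimination, and you want it large.

If there is leak, you can try replacing the standard strong SD and the anti-SD with their complements. Keep the spacing and antiparallel pairing, add bS1, and measure again. You may reach background, around 2%. Those subunits will also read other messages, which this assay tolerates.

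Then rerun your variants, with controls omitting each of the 16S and uS8 templates, and pick your two.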